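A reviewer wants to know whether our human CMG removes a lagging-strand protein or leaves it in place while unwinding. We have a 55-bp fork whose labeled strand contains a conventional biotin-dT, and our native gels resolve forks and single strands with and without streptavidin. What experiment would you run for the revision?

Most people would coat the fork with streptavidin and then add helicase, but this can mimic both stalling and removal. With fly or yeast CMG, expect precoating a short fork to sacrifice as much as half the unwinding, seemingly through impaired loading. Meanwhile, streptavidin spontaneously leaves conventional biotin-dT in a duplex, which looks like eviction. It remains on single strands, so an oligo control misses the loss.

Use traptavidin, and establish that it stays on your duplex fork in free biotin for 10 minutes at 30°C without enzyme. If it does not, add a PEG4 spacer.

Next, incubate 5 nM uncoated fork with 50 nM CMG and 0.1 mM ATPγS for two hours at 37°C. Saturate with traptavidin, then supply 2.5 mM ATP and excess biotin. After 10 minutes at 30°C, quench with 0.5% SDS, 20 mM EDTA and micromolar competitor oligo. Do not heat the samples.

Released strands that remain shifted support bypass. Because your enzyme and fork may behave differently, run both addition orders beside a reaction without traptavidin.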